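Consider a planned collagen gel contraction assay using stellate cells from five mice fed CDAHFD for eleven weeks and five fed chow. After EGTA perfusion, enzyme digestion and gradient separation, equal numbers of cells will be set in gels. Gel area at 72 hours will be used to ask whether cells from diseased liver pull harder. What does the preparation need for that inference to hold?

Start from the readout. A gel shrinks according to how many cells remain alive and how strongly each pulls. Bacteria carried into a warm gel can multiply and alter both quantities.

Next, ask whether that risk falls equally on the groups. Antibiotic-free CDAHFD isolations are consistently contaminated, whereas chow isolations handled with equal care stay clean. This knowledge rests on a single facility, and the route of entry remains open, but it means you should expect contamination to track diet. Averaging five mice cannot remove such a bias.

It follows that bacteria must be suppressed before the gels are cast. Use sterile tubing and filter-sterilized enzymes, run the EGTA plain, and supplement every later buffer with penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL).

Whether these drugs alter contraction is uncertain, so exposure must match across diets. They also lower contamination without always eliminating it, so inspection remains necessary. Prepare all ten livers with the mixture, examine the cells before casting and check the gels every day.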